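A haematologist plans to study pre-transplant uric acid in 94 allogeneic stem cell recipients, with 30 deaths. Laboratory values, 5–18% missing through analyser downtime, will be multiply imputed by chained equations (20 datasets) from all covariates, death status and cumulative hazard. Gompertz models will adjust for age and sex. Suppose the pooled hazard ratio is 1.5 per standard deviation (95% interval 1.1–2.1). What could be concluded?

Higher pre-transplant uric acid is associated with higher mortality, with about a 50% greater hazard per standard deviation after adjustment for age and sex. The data are compatible with increases of roughly 10% to 110%.

Imputation is unlikely to have created this association. Analyser downtime should be unrelated to patients' values or prognosis, and most values were measured. Including death status and cumulative hazard is the appropriate way to preserve the relationship with survival, while pooling 20 datasets carries the imputation uncertainty into the interval. Thirty deaths can reasonably support three predictors. Uric acid is therefore a candidate prognostic marker, although an observational association does not establish that lowering it would improve survival.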